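Dear Amara,

Blank lanes can persuade you to discard an antibody's true target. One nanobody ignores the histone proteins H2A and H2B when each is blotted alone, yet recognises them together, probably because they reunite on the membrane. A negative result may only mean that the test dismantled what binding requires.

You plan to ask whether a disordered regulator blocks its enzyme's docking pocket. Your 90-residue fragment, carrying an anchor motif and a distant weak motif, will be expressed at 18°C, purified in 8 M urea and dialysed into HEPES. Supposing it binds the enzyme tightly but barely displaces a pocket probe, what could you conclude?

Very little about the regulator, because your preparation also takes something apart. Where one histone needs the other, your weak motif probably needs local structure to place it while the anchor holds on. Unlike the histones, that structure may not reassemble, even after dialysis. You could therefore dismiss a real blocker, reassured by binding that comes mostly from the anchor.

Evidence from just one protein pair suggests that a fragment without any predicted domain can suffer this way. Purify yours natively: lyse cold with lysozyme, and avoid urea, guanidine and heat through to storage. Prepare a weak-motif deletion likewise, then repeat the probe competition. If the motifs cooperate well, the intact fragment's competition constant should approach its overall dissociation constant.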